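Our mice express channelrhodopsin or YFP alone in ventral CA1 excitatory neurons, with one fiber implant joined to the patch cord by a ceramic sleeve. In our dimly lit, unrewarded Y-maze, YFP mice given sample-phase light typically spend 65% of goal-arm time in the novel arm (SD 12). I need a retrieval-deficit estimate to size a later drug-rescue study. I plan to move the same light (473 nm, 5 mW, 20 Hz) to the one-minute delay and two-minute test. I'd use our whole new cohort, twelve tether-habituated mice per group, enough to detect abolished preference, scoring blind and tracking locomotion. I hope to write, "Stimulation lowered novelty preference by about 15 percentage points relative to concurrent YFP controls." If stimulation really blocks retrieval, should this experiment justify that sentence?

The arithmetic is reasonable on its own terms. Abolishing a 65% preference gives a 15-point drop, and with an SD of 12 and twelve mice per group, power is a little over 80%, with a confidence interval of roughly ten points either way. YFP controls match tissue heating and tethering, blind scoring limits observer bias, and tracking should expose gross motor effects.

The 15 points, however, require controls to stay at 65%. That figure comes from mice illuminated during the sample phase and tested with the light off. The new controls will be illuminated while they choose, so the question is whether light alone could change their performance.

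A ceramic sleeve is translucent, and no covering is described. Light escaping at that junction would produce a blue 20 Hz flicker on the animal's head, conspicuous in a dim maze. It could distract the mouse, obscure the distant cues that identify the arms, or make the familiar arm look new. Tether habituation does not address this. Good performance after sample-phase light offers some reassurance, but shows only that mice can learn the maze under illumination. It does not show that they will express an unrewarded preference in a two-minute test when flashing began just a minute earlier.

Concurrent controls would receive the same flicker, which protects against wrongly attributing its effect to channelrhodopsin. They cannot preserve the size of the deficit, though, because blocked retrieval should only bring preference down to about 50%. If controls fell to 56%, for example, a complete block would yield six points, and power would be near 20%. That decline is an unmeasured risk, but it would consume the whole cohort and leave a poor basis for sizing the rescue study.

As planned, therefore, the experiment could fail to justify the sentence even if stimulation blocks retrieval completely. I recommend covering the sleeve and implant junction with opaque material, then running separate YFP mice, such as previously tested animals given new spatial cues, with the exact delay-and-test illumination. Commit the new cohort only once those controls show a preference near 65%.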